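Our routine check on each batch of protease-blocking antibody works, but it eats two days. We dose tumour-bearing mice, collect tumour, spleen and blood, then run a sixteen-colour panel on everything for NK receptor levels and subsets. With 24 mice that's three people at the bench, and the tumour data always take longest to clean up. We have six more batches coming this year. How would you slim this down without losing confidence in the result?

I'd move routine batch release to an in vitro potency assay, since you are asking whether each batch matches one that already works in mice.

1. Freeze single-use aliquots of a proven batch as your reference, along with one bank of responsive NK cells or PBMCs.
2. Check each batch for concentration, aggregation by size exclusion and endotoxin. At least 95% monomer and under 1 EU/mg are typical limits.
3. Run eight threefold dilutions in duplicate beside the reference and an isotype control. Preincubate for 30 minutes, then trigger shedding, for example with 10 to 50 ng/mL PMA for an hour if the target is ADAM17.
4. Stain only for viability, CD3, an NK marker and the receptor, including unstimulated wells to define full protection.
5. Set acceptance limits from repeat reference runs. An IC50 within twofold and similar maximal protection is a reasonable start.

That is about half a day for one person. Run it alongside the full check for the next batch or two, and include a half-strength or heat-stressed sample to prove it catches weak material.

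If you need in vivo evidence, use four or five mice each for isotype, reference and new batch, with the short panel on blood, provided your old blood data separate the groups at that size. If the receptor is CD16a, blood need not track tumour, where levels can fall despite an effective blocker, probably because internalisation and synthesis also affect them. In that case, give all three groups your tumour-opsonising antibody and add an isotype-only group to confirm there is a loss to rescue, as this varies with the antibody and model. Save the full study for production changes or borderline results.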